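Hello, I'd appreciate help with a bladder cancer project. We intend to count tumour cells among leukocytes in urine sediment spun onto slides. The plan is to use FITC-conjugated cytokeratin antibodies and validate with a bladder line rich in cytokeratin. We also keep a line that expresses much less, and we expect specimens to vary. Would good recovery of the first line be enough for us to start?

You could approve an assay that overlooks weakly expressing tumours. On microwell chips, green directly labelled cocktails find most cytokeratin-rich cells but only about a tenth of low-cytokeratin lung cells spiked into blood. Unlabelled primaries plus a fluorescent secondary find roughly half to three-quarters. Your slides need their own answer.

Mark both lines with fixable tracker dye, mix each with leukocytes, and stain matched aliquots both ways. Score the fraction of tracked cells that are cytokeratin-positive. Keep your conjugates if both methods find the weak line similarly well, and switch if they lag far behind.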